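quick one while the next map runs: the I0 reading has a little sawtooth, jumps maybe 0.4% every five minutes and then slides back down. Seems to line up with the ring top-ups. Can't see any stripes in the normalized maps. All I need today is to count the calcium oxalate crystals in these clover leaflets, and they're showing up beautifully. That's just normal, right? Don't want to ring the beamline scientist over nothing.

Yes, that's normal, and there's no need to ring anyone. Each top-up adds a little current to the ring, which then decays until the next one, and I0 follows along. A 0.4% step every five minutes is quite ordinary.

With no stripes in the normalized maps, dividing by I0 is doing its job. Even uncorrected, a change that small would be tiny beside the contrast of a calcium oxalate crystal, so it won't affect your counts.

It would only be worth a call if I0 dropped sharply and stayed down, or stripes began to survive normalization. Otherwise, keep mapping.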